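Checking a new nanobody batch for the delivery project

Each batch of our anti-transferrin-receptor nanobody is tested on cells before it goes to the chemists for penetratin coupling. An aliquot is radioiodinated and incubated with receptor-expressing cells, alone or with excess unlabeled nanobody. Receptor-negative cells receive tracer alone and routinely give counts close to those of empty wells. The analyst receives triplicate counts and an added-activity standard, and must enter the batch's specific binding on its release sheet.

The aliquot is taken before coupling, so this tracer carries no cell-penetrating peptide. After penetratin is attached, a nanobody can bind receptor-free cells appreciably, and excess nanobody may displace some of that binding. The drop on negative cells must then be measured and discounted. This batch has neither the peptide nor appreciable negative-cell binding, so the standard calculation applies.

1. Convert counts to percent of added activity per fixed cell number. This keeps batches comparable despite differences in dosing and plating.
2. Record the negative-cell reading. Its usual near-background value documents that there is almost no receptor-independent binding to displace.
3. Confirm that excess nanobody removes nearly all binding from the expressing cells. An unmodified nanobody should behave this way when competition and washing are adequate.
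4. Subtract the blocked mean from the total mean on expressing cells. The blocked wells are a sound measure of background for this tracer.
5. Enter the difference as specific binding, combining the two standard errors in quadrature because both means contribute uncertainty.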